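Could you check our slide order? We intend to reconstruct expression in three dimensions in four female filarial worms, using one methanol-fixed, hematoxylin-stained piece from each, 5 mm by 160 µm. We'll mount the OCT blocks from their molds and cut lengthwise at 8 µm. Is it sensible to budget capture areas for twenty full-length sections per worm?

That budget assumes that a very slender object lies parallel to the outside of its block. Such objects can settle at a slant, and the rise over their length comes straight off the depth available for complete slices.

Here a single degree costs 87 of your 160 µm, leaving about nine full-length sections. You would be buying space for a series that you couldn't cut.

Before ordering, practise re-embedding a spare on OCT sectioned flat on the chuck. Lock the head angle and mark the chuck's rotation. Strip the old OCT from the cold piece, lay its whole length on the flat, cover with chilled OCT and freeze immediately. Reseat at the mark and collect from the first trace. Treat twenty as a ceiling, and base the order on your practice yield, letting sections share a capture area without overlapping their OCT.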